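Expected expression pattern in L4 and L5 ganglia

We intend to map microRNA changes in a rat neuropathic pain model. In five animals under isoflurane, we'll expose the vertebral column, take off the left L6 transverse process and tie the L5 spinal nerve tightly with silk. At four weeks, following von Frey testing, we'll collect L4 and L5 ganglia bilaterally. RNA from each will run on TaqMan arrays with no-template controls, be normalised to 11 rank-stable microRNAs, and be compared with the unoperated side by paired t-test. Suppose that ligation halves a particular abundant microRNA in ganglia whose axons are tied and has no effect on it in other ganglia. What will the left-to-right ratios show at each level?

Let's imagine that we get the wrong pattern even though the rats are hypersensitive and the no-template wells are clean, and work backwards.

The last step is normalisation. Rank stability wouldn't reveal all eleven references falling together, as might happen when glia and immune cells contribute more of the RNA after injury. To hide our effect, though, the whole set would have to halve along with the target. A modest shift is plausible, but a shared full cycle is much less so, and raw Ct values at equal input give us a useful check.

Before that comes surgery, where von Frey testing can't tell us which nerve we injured. If we tied L4 by mistake, the levels would swap, and if we badly damaged it while reaching L5, both might fall. However, removing the L6 transverse process is the standard approach to the L4 and L5 spinal nerves in the rat, so the landmark is right. Incidental damage would also have to be extensive. If the change scaled with the fraction of axons injured, damaging a tenth of L4 would give a ratio of roughly 0.95. We can confirm the level by tracing the ligature to its ganglion at dissection.

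We might also wonder about L4 fibres running beside degenerating L5 fibres in the sciatic nerve. They can respond to that environment, but our tie sits before the nerves join, and we have stipulated that this microRNA is unchanged in ganglia whose axons aren't tied.

So we expect a left-to-right ratio of about 0.5 at L5 and about 1 at L4. That means a normalised Ct about one cycle later in the left L5 ganglion, a log2 ratio of minus one, and no systematic side difference at L4.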